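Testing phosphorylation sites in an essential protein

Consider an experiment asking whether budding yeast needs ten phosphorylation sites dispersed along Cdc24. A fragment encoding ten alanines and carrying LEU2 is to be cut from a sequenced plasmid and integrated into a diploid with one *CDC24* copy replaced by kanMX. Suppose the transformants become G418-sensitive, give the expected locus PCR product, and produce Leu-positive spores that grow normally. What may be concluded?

Nothing follows about all ten sites until the haploids are sequenced. Multisite *CDC24* fragments can replace the deletion marker and pass PCR while leaving haploids wild type at one or both of the two sites nearest the 5′ end. Sequence the whole allele from each haploid's genomic DNA and compare it with the construct, counting any wild-type site as untested. If losses recur, a centromeric plasmid carrying the allele is a workable alternative, although better retention isn't established and its haploids also require sequencing. Credit normal growth only to the substitutions found in the strain.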